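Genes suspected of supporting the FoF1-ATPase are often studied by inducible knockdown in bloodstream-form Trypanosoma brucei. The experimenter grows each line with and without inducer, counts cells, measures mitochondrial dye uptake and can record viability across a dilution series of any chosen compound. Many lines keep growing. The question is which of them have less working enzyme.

Growth and membrane potential stay nearly flat until most of this enzyme is gone. Detecting partial loss therefore requires a stress that depleted cells tolerate much worse than normal cells.

The potential arises in two consecutive steps: the ADP/ATP carrier imports ATP, and the ATPase hydrolyzes it to pump protons. Either step can be inhibited. Attacking the second with oligomycin seems natural, but typically separates strong knockdowns from controls by only around twofold. Attacking the first with carboxyatractyloside can separate them by tens of times. Plausibly, a few remaining complexes cannot cope with scarce substrate, although reduced carrier abundance may contribute. Both explanations are unproven and the evidence is narrow, so compare the drugs on a known subunit knockdown.

The quantity to measure follows: S = EC50(uninduced)/EC50(induced) for carboxyatractyloside. Because S may approach 100, the resazurin curves must span about four orders of magnitude. Parental cells should give log S near zero, and their scatter defines a hit.

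Since either step could be faulty, a high S calls for blotting both the intact complex and the carrier.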